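When does trying harder erase the thing being measured? In frog egg extract, stacking Cas9 nickase targets breaks more replication forks, but can suppress the repair under study, probably because lingering enzyme gets in the way.

Similarly, certain short peptides give their best fragment signal at about half a mass spectrometer's customary collision energy, probably because more energy shatters the useful pieces. In each, a weak result invites more force when less would help.

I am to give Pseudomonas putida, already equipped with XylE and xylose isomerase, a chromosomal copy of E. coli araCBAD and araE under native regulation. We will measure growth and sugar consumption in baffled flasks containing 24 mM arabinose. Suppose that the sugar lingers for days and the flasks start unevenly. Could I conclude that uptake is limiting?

I would have tested only reinforced uptake, so I could not tell which side of the optimum I was on. AraE might be my stacked targets or excess energy. Cells harmed by a transporter leave sugar uneaten just as starved ones do, and I could diagnose a shortage where there is a surplus.

In P. taiwanensis with a XylE-containing module, single-copy araE can hold back arabinose growth, probably through overexpression, whereas araCBAD alone does well. Labs do not all agree, and for P. putida I can only suspect it. Before adding transport, I will compare independent clones with and without araE for up to a week, separating lag from rate. Shorter lags without it would point to harm. If the minimal cassette fails too, I will try weak, graded transporter expression.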